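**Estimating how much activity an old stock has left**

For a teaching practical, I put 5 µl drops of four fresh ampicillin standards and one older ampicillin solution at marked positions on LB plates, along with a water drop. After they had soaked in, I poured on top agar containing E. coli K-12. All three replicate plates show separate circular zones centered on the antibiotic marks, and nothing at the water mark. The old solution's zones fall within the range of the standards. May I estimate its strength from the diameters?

**Best answer:** You may, and an ordinary standard curve is the right tool.

Pouring agar over samples can cause trouble when the active material penetrates the base poorly, as some peptide bacteriocins do. Material left on the surface can apparently travel with the liquid and produce trails or remote patches, making both source and strength uncertain. Your compound is ampicillin, a small, water-soluble molecule that diffuses readily into agar. It should give regular halos, and your centered circles agree with that. Assign each zone to its mark and proceed.

1. Measure every zone along two perpendicular lines and average the readings. Use the same definition of the edge throughout, such as the boundary of complete inhibition.
2. For each plate, plot the diameters of the standards against the base-ten logarithm of their concentrations. Keeping plates separate allows for differences in agar depth and lawn density.
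3. Fit the line d = a + b × log10(C), where d is diameter and C is concentration. Check that the four points lie reasonably close to it.
4. Insert the old solution's diameter from that same plate into C = 10^((d − a)/b). Its zones lie within your standards, so you do not need to extrapolate.
5. Multiply by any dilution factor. Divide by the labeled concentration and multiply by 100 to obtain the percentage of activity remaining.
6. Report the mean and range of the three plate estimates, and state that water caused no inhibition.

Put most of your care into reading the edges consistently. Because the concentration scale is logarithmic, a small error in diameter can noticeably shift the estimate. Keep the standards and unknown together on each plate when the class repeats the exercise, since that gives the fairest comparison.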